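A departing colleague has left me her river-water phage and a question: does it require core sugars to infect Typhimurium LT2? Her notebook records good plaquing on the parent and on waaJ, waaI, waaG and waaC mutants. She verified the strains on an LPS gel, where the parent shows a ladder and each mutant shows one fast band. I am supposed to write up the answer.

The ladder is missing from every mutant lane. That means she never tested an altered core on a cell still covered by O-antigen. With that cover gone, an exposed protein could substitute for a sugar that is essential on LT2. The precedent is a single phage, so I need a direct test.

I will make ΔwaaB to remove just the branch galactose, then rerun her gel to make sure its ladder matches the parent's. I also need its complement, plus ΔwaaL for a full core without O-antigen. For plating efficiencies, LT2 is the denominator for smooth strains and ΔwaaL is the denominator for her truncations.

Good plaquing can conceal poor attachment, so her old strains go into the adsorption assay with my new ones. My starting conditions are 20 minutes at 0.01 phage per cell, scored as 1 − (supernatant titre / cell-free control titre).

If losing waaB stops infection and complementation brings it back, my answer is yes. If infection continues, I can dismiss that galactose alone and must report the main chain as unresolved.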